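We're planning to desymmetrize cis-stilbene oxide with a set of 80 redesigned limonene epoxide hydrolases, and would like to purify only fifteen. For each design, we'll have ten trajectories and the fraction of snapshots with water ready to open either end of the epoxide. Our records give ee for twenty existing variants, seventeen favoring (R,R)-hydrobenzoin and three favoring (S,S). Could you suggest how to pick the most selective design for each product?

First, test the snapshot score against your twenty existing variants, looking at each preference separately. Always predicting (R,R) would be 85% accurate on that set while finding no (S,S) enzyme. Your score must beat that baseline and recover both types.

Plan for it to fail. These fractions are near-attack conformation counts, which point the wrong way for roughly half of the variants in this reaction. Additional trajectories won't change that. Unless the test succeeds, all 80 designs remain candidates.

For a few of them, you can compute both ring-opening transition states in a DFT model of the active site and assign the product from the lower one. Check this against known variants of each type first, because the evidence behind it is sparse and confined to highly selective enzymes. Don't rank by the energy difference. It is typically off by about 5 kJ/mol, sometimes more, which could put your best design at the bottom. With weak selectivity, even the direction is unreliable.

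Since you want the most selective enzymes, arrange chiral assays for as many designs as possible and choose both winners from those measurements.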